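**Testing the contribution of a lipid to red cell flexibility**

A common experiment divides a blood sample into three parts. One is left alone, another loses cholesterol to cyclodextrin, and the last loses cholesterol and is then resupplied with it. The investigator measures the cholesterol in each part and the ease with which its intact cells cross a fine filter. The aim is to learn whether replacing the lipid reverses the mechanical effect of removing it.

The resupplied cells have passed through a depleted state, which dismantles their cholesterol-enriched domains. Those on the curved rim may remain absent after content normalizes, so a chemical assay can approve incompletely restored cells that still filter badly.

Stain all three groups alive with fluorescent D4, a cholesterol probe, keeping temperature and spreading constant. Count domains per cell face by confocal microscopy and calculate the fraction at the rim. Require both values, alongside content, to regain untreated levels. Otherwise, poor filtration cannot rule cholesterol out, though whether these domains cause flexibility remains unsettled.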